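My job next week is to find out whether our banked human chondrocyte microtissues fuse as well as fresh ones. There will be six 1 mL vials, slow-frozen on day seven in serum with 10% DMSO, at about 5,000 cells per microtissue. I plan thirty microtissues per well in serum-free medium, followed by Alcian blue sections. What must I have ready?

I need warm serum washes ready. Going directly into serum-free medium kills the outer cells, even with decent overall viability, and leaves pale seams that stay. My money is on trapped dead cells making the seams, while protein shock and leftover DMSO are just hunches about the killing. So, with everything at 37 °C, I'll wash each thawed vial's contents in 10 mL of DMSO-free 90% fetal bovine serum, give five minutes in 50% and five in 10%, and only then wash into serum-free medium and fill the wells.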